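Dear student,

It is tempting to look at sequenced messenger RNA tails, see uridine crowding the first position, and decide that cells add it first. But that pattern, obtained by adapter ligation and PCR, can largely vanish with other methods. The cause is unknown, and sequencing the same library more deeply only reproduces any bias.

More observations from one preparation tell you about that preparation, and little about how far a second would differ. With that in mind, I turn to your project.

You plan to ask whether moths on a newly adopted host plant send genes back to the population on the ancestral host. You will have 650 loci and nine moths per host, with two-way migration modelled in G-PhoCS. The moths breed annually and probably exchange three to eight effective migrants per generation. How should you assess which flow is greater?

Think of a chain as your library and its draws as reads. Collecting more can sharpen an answer that belongs only to that chain. With Nm above about 1, replicate G-PhoCS runs can disagree about both how much migration occurs and which way, probably because so much interbreeding obscures the route. You could build a story of host adaptation on a reversible asymmetry.

The RNA discrepancy takes another method to reveal, whereas yours may appear with just another seed. Run at least three, convert each to Nm separately, and show them all without pooling disagreements. Then simulate your population sizes, divergence time and sampling under one-way and symmetric migration, spanning Nm from 0.01 to 10, and analyse these in replicate with your real settings. Unless both exercises support a direction, write that gene flow between hosts is high and its direction remains unresolved.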